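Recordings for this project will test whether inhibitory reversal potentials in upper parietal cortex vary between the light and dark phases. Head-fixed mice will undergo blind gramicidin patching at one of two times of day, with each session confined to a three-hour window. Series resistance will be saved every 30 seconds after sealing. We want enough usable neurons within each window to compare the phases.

Resistance traces reveal a patch's prospects early: with 80 μg/mL gramicidin, prepared warm just before use, good patches open in roughly 10 minutes, while those remaining over 100 MΩ reportedly never do. We will use this mixture, collect data at a plateau under 100 MΩ, and switch to another neuron if resistance is higher at the ten-minute mark. Holding on for the usual 30–60 minutes would forfeit 20–50 minutes of the window each time. The evidence is thin, so pilot traces, including abandoned ones, will be inspected to confirm that successes arrive comfortably early.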